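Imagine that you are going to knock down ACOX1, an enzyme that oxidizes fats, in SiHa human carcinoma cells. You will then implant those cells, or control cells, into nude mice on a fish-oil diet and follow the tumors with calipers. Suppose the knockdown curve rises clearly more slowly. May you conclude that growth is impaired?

Yes, you may. Some of you will remember that calipers miss a response when established FaDu carcinomas in mice on fish oil are treated with the ACOX1 inhibitor 10,12-tricosadiynoic acid. Sections show fewer non-necrotic cancer cells there, while measured size stays much the same.

But notice our design. These are SiHa cells, with the enzyme knocked down before implantation, and in that system calipers do detect impaired growth, even on fish oil. You asked about growth, and you measured it. Compare the curves as usual and report the slowing.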